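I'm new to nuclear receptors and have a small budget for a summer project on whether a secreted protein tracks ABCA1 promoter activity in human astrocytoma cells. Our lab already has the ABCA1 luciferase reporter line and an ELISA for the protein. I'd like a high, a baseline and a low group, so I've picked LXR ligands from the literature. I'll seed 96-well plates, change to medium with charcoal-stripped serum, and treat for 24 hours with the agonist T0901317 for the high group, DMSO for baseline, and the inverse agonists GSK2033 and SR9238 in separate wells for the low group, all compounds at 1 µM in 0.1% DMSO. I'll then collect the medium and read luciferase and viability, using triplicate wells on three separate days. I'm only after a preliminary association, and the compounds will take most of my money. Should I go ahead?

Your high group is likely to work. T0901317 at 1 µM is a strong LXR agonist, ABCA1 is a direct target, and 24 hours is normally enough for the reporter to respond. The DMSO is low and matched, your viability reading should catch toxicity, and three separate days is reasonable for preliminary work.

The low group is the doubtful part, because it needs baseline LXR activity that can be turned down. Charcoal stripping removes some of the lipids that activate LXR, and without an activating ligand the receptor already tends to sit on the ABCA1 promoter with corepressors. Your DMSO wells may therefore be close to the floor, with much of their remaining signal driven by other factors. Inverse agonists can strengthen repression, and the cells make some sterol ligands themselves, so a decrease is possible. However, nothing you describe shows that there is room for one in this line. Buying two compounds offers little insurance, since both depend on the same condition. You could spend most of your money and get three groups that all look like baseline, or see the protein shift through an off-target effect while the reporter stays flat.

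Before changing the design, consider whether that outcome would mislead you or sink the project. You are measuring promoter activity in the same wells that supply the ELISA samples, so you never have to trust a compound's label. A flat reporter would be obvious, as would a protein change without a reporter change, and the agonist comparison would still stand. Meanwhile, the cells' own sterols and the possibility of stronger repression give you grounds to expect some decrease. Seeing whether the protein falls as well as rises would make the association more convincing than activation alone.

Go ahead with T0901317, DMSO, GSK2033 and SR9238 as planned, ordering the smallest packs because 1 µM in 96-well plates uses very little. On the first day, confirm that each compound moves luciferase in the expected direction with viability intact. Then finish all three days and relate the protein to the measured reporter signal, treating days as your replicates and the association as preliminary.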